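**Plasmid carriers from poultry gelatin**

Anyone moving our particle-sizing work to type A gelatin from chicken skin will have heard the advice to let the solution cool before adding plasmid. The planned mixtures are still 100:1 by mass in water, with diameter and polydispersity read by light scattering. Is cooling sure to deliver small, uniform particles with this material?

No, but do it anyway. With porcine gelatin at this ratio, mixing at 55 °C gives much larger, less uniform particles than cooler mixing. For poultry gelatin, the question is unsettled.

1. Heat the gelatin alone to 55 °C, so that it dissolves fully.
2. Cool it to 37 °C before adding plasmid, because this precaution costs only time.
3. If particles remain large, mix triplicates at 23, 37 and 55 °C, and size them after equal time at 25 °C for a fair comparison. Adopt the temperature giving the smallest, most uniform particles.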